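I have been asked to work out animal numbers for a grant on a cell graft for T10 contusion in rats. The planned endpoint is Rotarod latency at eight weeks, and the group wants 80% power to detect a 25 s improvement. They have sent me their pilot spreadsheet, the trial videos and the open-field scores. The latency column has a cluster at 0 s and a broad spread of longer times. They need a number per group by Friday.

I could plug in the column's standard deviation, but I first need to know what those zeros mean. Some rats cannot stay on, while others, however well trained, never try. If a fraction p refuse regardless of ability, the variance becomes (1 − p)s² + p(1 − p)m², where m and s are the mean and standard deviation of genuine latencies. Our 25 s effect also shrinks to 25(1 − p).

So I will write down a criterion before viewing anything: forepaw grasp plus effort to stay on. It is unvalidated, so two blinded people will code the videos and compare. Failed attempts keep their zeros, and non-attempts become blanks. I will average attempts within each rat and estimate s from those averages.

I then need about 16s²/25² participating rats per group, divided by (1 − p), taking p as the share with no attempt at week eight. I will also calculate the number with refusals as zeros, since refusal might track impairment.

The grant will prespecify this coding, two retries and both analyses. Unless pilot participation was good, I will recommend open-field scoring as the primary endpoint.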